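A fly geneticist would naturally take a mutant's parent stock as the ideal healthy control. Yet inbred parents can themselves lay eggs that hatch poorly, apparently through very early arrest, so a harmful mutation seems to change little.

Yeast growers likewise trust the "wild type" label on strain X-33. It actually makes histidine inefficiently, and growth measured without that nutrient underestimates the yeast's capacity. Both references have inherited traits that distort whatever is judged against them.

**Exercise**

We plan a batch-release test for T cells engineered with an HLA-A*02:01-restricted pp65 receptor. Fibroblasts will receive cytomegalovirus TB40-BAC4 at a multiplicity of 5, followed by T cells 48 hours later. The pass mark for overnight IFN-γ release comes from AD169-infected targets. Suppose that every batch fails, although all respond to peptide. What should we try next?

**Solution**

A single established stock defines success here, so anything exceptional about it enters every verdict. AD169 corresponds to the parent flies and to X-33, except that it sets the bar too high. Its large pp65 supply probably allows presentation before the evasion protein US11 acts. Good batches could therefore be discarded.

On TB40-BAC4, pp65 recognition through this allotype can fall to background with addition at 48 hours, although the virus lacks US2, US3 and US6. Unlike histidine for the yeast, the obvious supplement, IFN-γ pretreatment, may not help. Experience differs between laboratories, so establish what happens in yours.

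Confirm infection by IE-1 staining. Then try adding T cells at infection and sampling at 24–48 hours, a design that can work with engineered cells at multiplicities of 0.1–1. Change timing, dose and effectors one at a time, using one virus stock, and derive the pass mark from TB40-BAC4 itself.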